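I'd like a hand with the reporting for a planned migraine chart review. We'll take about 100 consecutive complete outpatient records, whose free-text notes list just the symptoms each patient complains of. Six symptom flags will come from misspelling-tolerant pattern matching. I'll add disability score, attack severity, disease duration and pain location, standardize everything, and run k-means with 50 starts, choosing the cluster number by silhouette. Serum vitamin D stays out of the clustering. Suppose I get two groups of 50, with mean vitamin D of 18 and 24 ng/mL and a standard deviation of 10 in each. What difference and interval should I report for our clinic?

Report a mean vitamin D difference of 6 ng/mL, with a 95% confidence interval of about 2 to 10 ng/mL. The standard error is 10 × √(1/50 + 1/50) = 2 ng/mL, and the t multiplier with 98 degrees of freedom is 1.98. That gives t = 3.0 and p ≈ 0.003. Because vitamin D played no part in forming the clusters or choosing their number, the ordinary comparison is valid.

The pattern matching could misflag some symptoms, but notes listing only actual complaints largely avoid negations such as “no nausea”, and you already allow for misspellings. Remaining errors might move a few patients between groups. They have no evident link to vitamin D, so they would tend to blur a difference slightly and are unlikely to create one.

You could write: “Among 100 consecutive migraine outpatients at our clinic, clustering on clinical features gave two groups of 50, with mean serum vitamin D of 18 and 24 ng/mL (SD 10 in each; difference 6.0 ng/mL, 95% CI 2.0 to 10.0).”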